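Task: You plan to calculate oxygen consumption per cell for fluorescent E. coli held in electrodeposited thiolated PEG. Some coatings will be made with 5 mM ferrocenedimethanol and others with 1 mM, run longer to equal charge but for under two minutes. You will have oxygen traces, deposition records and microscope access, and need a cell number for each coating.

Do not assign equal cell numbers from equal charge. At 1 mM, the electrode passes current but traps far fewer bacteria, so a shared denominator would make their respiration look falsely low.

Make 5 mM your starting recipe. Deposit any weaker mixture to the same charge, using the same culture and delay after loading. Rinse, compare thickness and trapped cells by confocal microscopy, and take cell numbers from the images. Where entrapment is poor, remake the coating with more mediator rather than more time before measuring oxygen.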